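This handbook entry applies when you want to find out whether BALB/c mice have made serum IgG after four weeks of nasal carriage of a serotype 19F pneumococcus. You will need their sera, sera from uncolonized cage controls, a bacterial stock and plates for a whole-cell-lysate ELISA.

1. Check biofilm formation with crystal violet, adding TIGR4 if staining is poor, because the extra signal requires a good biofilm former.
2. Prepare both 24-hour biofilms and mid-log broth cells. Colonized mice generally react weakly with broth lysate and more strongly with biofilm lysate, even at equal protein.
3. Lyse both identically with detergent and coat separate wells at 2 µg/mL, so that readings are comparable.
4. Test every serum on both at 1:1,000. Broth alone understates the response, so record both values before scoring any mouse as a nonresponder.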